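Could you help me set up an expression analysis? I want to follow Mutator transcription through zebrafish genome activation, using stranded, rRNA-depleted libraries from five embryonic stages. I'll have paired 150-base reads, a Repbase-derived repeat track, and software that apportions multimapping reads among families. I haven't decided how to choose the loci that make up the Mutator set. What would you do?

Ambiguous read mapping is what most people would ask about, but your software handles that well enough for pooled estimates. The choice of loci matters more, because the easy route is to select them by a ready-made annotation. A group assembled that way is only as sound as the few judgements behind its names, and each bad one admits a whole batch of outsiders.

Your track gets its names from Repbase, whose zebrafish Mutator entries have no convincing Mutator transposase. Filtering on the word could give you thousands of loci and a reproducible expression curve credited to the wrong kind of repeat.

Admit families on the evidence of their catalytic domain instead. Translate each consensus in all six frames, compare it with independent, trusted Mutator, hAT and P transposases, and check in a curated alignment that the DDE residues and adjacent conserved blocks correspond. A family with no transposase qualifies only if shared termini and target site duplications tie it to a validated one. Search the assembly by tBLASTn too, with one transposase per known Mutator clade, and test those hits likewise. If nothing qualifies, report Mutator as "none confirmed" and present the curves under individual family names as unconfirmed repeats.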